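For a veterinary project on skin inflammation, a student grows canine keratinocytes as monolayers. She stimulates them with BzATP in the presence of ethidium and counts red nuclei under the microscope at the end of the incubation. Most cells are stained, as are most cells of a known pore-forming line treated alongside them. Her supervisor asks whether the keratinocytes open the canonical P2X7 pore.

Question 1. What do the similar counts establish?

They show that ethidium entered a similar share of cells by the end. They leave open when it entered and whether anything larger could follow. The canonical pore admits cations up to about 900 Da, but ethidium can also get into cells with narrower permeability. Those cells may look just like the control until they are offered a larger dye.

Question 2. What experiment would answer the supervisor?

She should compare ethidium with the larger TO-PRO-3 and time the entry of both. Each dye needs parallel wells of keratinocytes and control cells receiving vehicle, agonist, or agonist with a selective antagonist. To confirm receptor activation, she should demonstrate a calcium signal that requires calcium in the bath and is weakened by the antagonist.

She then captures frames every few seconds for at least 20 minutes, maintaining pH and 37°C. Ethidium is excited at 543 nm and collected near 605 nm, and TO-PRO-3 is excited at 633 nm and collected near 661 nm. A cell is positive above that dye's vehicle mean plus three standard deviations. She reports percentages and times to first uptake, excluding shedding cells because they can stain regardless. She also notes blebbing and measures caspase-3 activation and survival at about 20 hours.

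Question 3. How should she interpret the outcome?

Entry of both dyes, inhibited by the antagonist, supports the pore. A control that excludes TO-PRO-3 calls for troubleshooting. If only the keratinocytes exclude it, they are ethidium permeable without a detectable large pore under those conditions.

In that case, longer or stronger stimulation helps separate slow entry from exclusion. She should also test stratified cultures, which may behave differently, and search for truncated receptors using splice-junction PCR and an antibody independent of the C-terminus. Support for truncation is sparse and correlational. Ethidium's route would remain unknown, and the dyes' different charges prevent a precise size estimate.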